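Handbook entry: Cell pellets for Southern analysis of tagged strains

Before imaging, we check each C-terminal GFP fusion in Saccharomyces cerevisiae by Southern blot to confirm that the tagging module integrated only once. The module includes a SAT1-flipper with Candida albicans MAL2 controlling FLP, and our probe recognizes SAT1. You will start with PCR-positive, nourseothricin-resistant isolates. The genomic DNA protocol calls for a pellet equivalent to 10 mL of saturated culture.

1. Plan to collect the pellet from plates. Selective flasks give poor growth with this module, whereas selective agar works. In drug-free flasks, background FLP activity can delete the very sequence the probe detects.
2. Purify each isolate on YPD agar with nourseothricin at 10 or 75 µg/mL for two to three days at 28–30 °C. Run the untagged parent alongside to prove that the dose selects.
3. Spread a single colony into several patches, each roughly 2 × 2 cm, on the same medium. Allow one to two days. Adding patches raises the yield while maintaining selection.
4. Pool the scrapings in water and spin them down. Compare the pellet with the amount your extraction requires, because these patch sizes are only a starting point.
5. Run a PCR with primers outside the flipper before blotting. A short excision product warns that some cells lack the probe target.
6. Save spare cells in 15% glycerol at −80 °C and restart them on drug plates, so that repeat blots also begin with marked cells.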